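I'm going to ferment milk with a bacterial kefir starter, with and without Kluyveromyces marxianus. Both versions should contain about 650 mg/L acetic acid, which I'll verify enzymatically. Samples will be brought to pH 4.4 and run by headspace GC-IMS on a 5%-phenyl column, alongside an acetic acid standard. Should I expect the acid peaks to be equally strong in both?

A difference in pH could change how much acid enters the headspace, but you are matching that. The weaker link is the step from knowing that a compound is present to crediting it with a particular signal. A second method can prove presence while your detector responds only to something else at the same coordinates.

Here the enzyme assay proves presence, yet IMS can miss acetic acid in fermented milk even at 700 mg/L. Meanwhile ethyl acetate, which your yeast makes readily, and diacetyl can between them reproduce three of the standard's peaks. If that happens on your instrument, expect the yeast version to look richer in acid despite equal concentrations. You might credit the yeast with acid and overlook its ester.

I can't promise that outcome, because other labs' experience is mixed and some separate these compounds cleanly. Find out by running acetic acid, ethyl acetate, diacetyl and ethanol one at a time. Your yeast-free version makes a useful control, provided that it assays at least as high in acid. Any peaks it lacks are unlikely to be acid in the other version. Relabel those tentatively, only where your own standards match, and report the enzymatic values. For a diacetyl overlap, try heating the drift tube to about 120 °C or changing to a polar column.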